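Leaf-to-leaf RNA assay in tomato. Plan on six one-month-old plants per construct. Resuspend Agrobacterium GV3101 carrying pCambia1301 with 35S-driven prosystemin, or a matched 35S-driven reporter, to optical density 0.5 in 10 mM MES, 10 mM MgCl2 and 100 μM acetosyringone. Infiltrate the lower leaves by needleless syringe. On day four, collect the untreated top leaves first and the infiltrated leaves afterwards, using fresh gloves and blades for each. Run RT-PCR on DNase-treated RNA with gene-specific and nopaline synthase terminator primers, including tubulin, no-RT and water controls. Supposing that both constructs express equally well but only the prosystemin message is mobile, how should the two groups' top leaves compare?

We should first work out what can produce a band in a top leaf. Tomato makes its own prosystemin message, and infiltration could induce more of it. However, that message lacks the nopaline synthase terminator sequence, so pairing a gene-specific primer with a terminator primer selects the introduced transcript. The infiltrated leaves will confirm that each primer pair works on the expressed RNA.

Now let's consider bacteria or leaf material reaching the top leaves. PCR is sensitive enough for this to matter, but syringe infiltration is local, and collecting the top leaves first with fresh gloves and blades removes the main route of carryover. Agrobacterium can move within plants, although we expect few cells that far away in four days. Their plasmid DNA should be removed by DNase, and any that survived would show in the no-RT reactions. RNA made by stray bacteria or by cells they transformed would escape that control, but it should arise with the matched reporter too. To mimic mobility, contamination would have to favour the prosystemin plants consistently despite identical bacteria, handling and expression. We have no good reason to expect that.

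Finally, only a small fraction of a mobile message will reach a distant leaf. Still, strong 35S expression for several days, in lower leaves that export towards the growing shoot, gives RT-PCR a reasonable target. This is more likely to make bands faint or variable than to erase the contrast.

We therefore expect the transgene-specific product in the top leaves of the prosystemin plants, much weaker than in their infiltrated leaves, and no reporter product in the top leaves of the controls. Both groups should be positive in their infiltrated leaves and for tubulin, with no-RT and water reactions blank. That pattern would support selective long-distance movement of the prosystemin message.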